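Dear student,

One measurement cannot separate molecules that happen to agree on it, and the familiar molecule usually gets the credit.

Water analysts face this with microcystin, a cyanobacterial toxin. Several forms, each missing a different methyl group, match in mass and can elute together. One is overreported unless the analyst monitors fragments showing where the gap lies.

Pharmacologists face it when a lipid-bearing oligonucleotide runs at albumin's size in plasma. They name albumin as its carrier, although the peak can outlast albumin's removal, possibly through another protein of similar dimensions. Both have accepted a match as an identification.

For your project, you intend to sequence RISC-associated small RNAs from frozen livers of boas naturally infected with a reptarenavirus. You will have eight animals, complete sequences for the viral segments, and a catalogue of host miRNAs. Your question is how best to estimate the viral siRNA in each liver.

Simply collecting 21–23-nt reads would trust one measurement again, sweeping in any other RNA of that length. The equivalent of the hidden isomers is known in LCMV, a mouse arenavirus. Its plentiful 5′-end fragments bear a non-templated G, seem largely not to need Dicer, copurify with RISC, and extend from 20 nt into that range. Your virus may inflate the estimate similarly, though kinship only justifies checking.

Use soft-clipped alignment of 18–32-nt reads, accepting up to three clipped bases and restoring them to the length. Inspect the dominant sequences at every terminus. If they carry an extra 5′ G, give that family its own tally, and calculate abundance per million host miRNA reads with and without it. Keep all other terminal reads, since masking the ends could discard your best siRNA candidates.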